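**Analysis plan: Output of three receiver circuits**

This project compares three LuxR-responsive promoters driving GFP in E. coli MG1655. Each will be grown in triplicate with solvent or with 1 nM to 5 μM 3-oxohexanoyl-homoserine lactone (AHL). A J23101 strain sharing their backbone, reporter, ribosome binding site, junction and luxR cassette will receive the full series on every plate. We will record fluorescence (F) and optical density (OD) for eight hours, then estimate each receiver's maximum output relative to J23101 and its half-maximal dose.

The dosed J23101 wells will contain both LuxR and AHL, a combination that can repress this promoter. Using them as denominators could overstate the maxima and distort the fitted curves, so they are reserved for diagnosis.

**Primary analysis.** After background subtraction, we will compute each well's mean S = (dF/dt)/OD during exponential growth. Every receiver value will be divided by the mean S of that plate's solvent-treated J23101 wells, yielding Relative Promoter Units. Hill curves will be fitted to these values. The reference will be reported as LuxR-positive and AHL-free.

**Diagnostic analysis.** At each concentration, we will calculate r = 1 − S(J23101 with AHL)/S(J23101 with solvent). The factor 1/(1 − r) shows how much dose matching would have inflated the result. We will also include J23101 lacking LuxR and PlacIQ carrying LuxR, both with solvent and with 5 μM AHL. A decline confined to J23101 with LuxR will indicate specific repression, whereas a parallel PlacIQ decline will suggest a global effect.

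**Uncertainty.** Support for this repression is sparse and may not transfer to MG1655, so no outside correction factor will be applied.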